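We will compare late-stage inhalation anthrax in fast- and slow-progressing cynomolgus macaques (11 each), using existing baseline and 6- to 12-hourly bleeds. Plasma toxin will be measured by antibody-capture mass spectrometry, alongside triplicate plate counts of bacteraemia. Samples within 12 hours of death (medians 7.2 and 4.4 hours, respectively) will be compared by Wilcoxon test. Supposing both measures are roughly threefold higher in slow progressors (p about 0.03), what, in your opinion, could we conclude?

Consider what the bacilli are doing between the last bleed and death. Host clearance has been overwhelmed, they are dividing in warm, nutrient-rich blood, and they are secreting toxin as they go. Drawing blood captures one moment of that climb, while the population left in the animal carries on. Your fast progressors typically had 7.2 hours still to run and your slow progressors 4.4, so the slow group was sampled 2.8 hours nearer the end.

Could that gap alone give a threefold difference? Threefold is about 1.6 doublings, which requires a net doubling time of roughly 1.8 hours. As a rough estimate, terminal anthrax bacteraemia can double every one to a few hours. A two-hour doubling time would give 2.6-fold, and even four hours would give 1.6-fold. If the fast progressors climb more steeply, they could actually die with the higher burden. Timing would matter little if levels had plateaued, but you cannot assume that here.

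Agreement between toxin and plate counts offers little protection, because the same growing population produces both and they are measured at the same moment. The Wilcoxon test indicates that the samples differ, but it cannot separate progression type from time remaining.

You could therefore conclude only that levels were higher in the slow progressors' late samples, which were also taken closer to death. This would not establish that they reach higher terminal burdens or tolerate more toxin, since timing could plausibly explain much or all of the difference. Use the serial bleeds to plot each animal's log toxin and log counts against hours before death, and compare the groups at a common time, such as eight hours before death, interpolating where possible and allowing different slopes. A difference that survives this alignment would support a real difference in late-stage burden.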